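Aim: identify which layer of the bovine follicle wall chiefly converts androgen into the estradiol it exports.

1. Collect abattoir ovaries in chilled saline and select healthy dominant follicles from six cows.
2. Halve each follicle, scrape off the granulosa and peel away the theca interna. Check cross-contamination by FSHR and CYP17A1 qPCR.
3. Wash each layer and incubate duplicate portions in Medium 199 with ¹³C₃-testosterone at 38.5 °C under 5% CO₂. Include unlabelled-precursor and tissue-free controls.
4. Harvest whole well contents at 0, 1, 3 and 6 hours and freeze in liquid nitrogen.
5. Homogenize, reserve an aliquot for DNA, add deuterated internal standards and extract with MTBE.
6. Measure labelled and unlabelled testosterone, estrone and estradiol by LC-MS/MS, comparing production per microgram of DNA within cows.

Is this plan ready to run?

Labelled testosterone has to reach the cells, be aromatized and survive to the mass spectrometer, so we can take those stages in order. Separating the layers cuts granulosa off from its thecal androgen supply, but adding testosterone replaces that supply. Theca makes its own androgen, which could dilute the tracer, though measuring unlabelled steroids lets us see that happening. Aromatization removes carbon 19, whereas the usual three labels sit in the A ring and are retained. Estradiol already in the tissue is unlabelled and cannot pass for new product.

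Once made, estradiol can stay in the cells or diffuse into the medium. Sampling only tissue would penalize a layer that releases it quickly, but we harvest the whole well. Steroids are not stored in secretory granules, so net production is a reasonable guide to what is available for export. Some estradiol may become estrone, which we measure. Some may be sulfated and remain in the water during MTBE extraction, but our question concerns estradiol itself, and conjugation would have to be extensive and one-sided to reverse the ranking. Deuterated standards correct for extraction losses and ion suppression.

Then we assign the product to a layer. Granulosa clinging to peeled theca could lend it aromatase activity, which the FSHR check should reveal. Dividing by DNA gives activity per cell, and theca includes vascular and connective tissue cells that dilute its figure. That could matter in a close contest, but bovine aromatase is concentrated so strongly in granulosa that differences in cell number are unlikely to overturn the comparison. Fading activity or substrate exhaustion would show as flattening of the time course, with the early samples still informative, and existing aromatase should work over this period without added FSH.

I would run the plan as written. The main alternative fates of the label are either measured or unlikely to change the answer, and I am fairly confident that the risk of naming the wrong layer is low.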